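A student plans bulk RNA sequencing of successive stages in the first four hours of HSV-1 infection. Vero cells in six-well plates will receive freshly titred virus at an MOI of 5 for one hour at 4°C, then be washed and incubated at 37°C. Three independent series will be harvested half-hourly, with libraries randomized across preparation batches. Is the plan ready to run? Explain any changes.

Batch effects are a familiar threat to sequencing time courses, but randomization guards against their tracking harvest time. The weak point is the expectation that a population released together will stay together. A block and release removes differences accumulated before the block. It has no hold on subsequent steps, whose durations may vary widely.

The block here is cold, which holds virus at the cell surface. Once it lifts, expression begins over about three hours, and even the middle half of cells spans nearly two sampling intervals. Each library will blend stages, so transitions will appear gradual, and genes used in succession may seem to be active together. Infecting more than 99% of cells does nothing to guarantee similar timing.

The plan needs revision, but stricter entry is unlikely to help. Even simultaneous nuclear entry leaves expression staggered, probably because much variation arises afterwards within the nucleus. Onset is narrowed most by incubation at 39°C, while an MOI of about 20 roughly halves the lag between the first and median cells.

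The student should bind at that dose, rocking every 15 minutes, wash once with cold PBS, and warm rapidly to 39°C, verifying the temperature in a dummy well. Separate plates for each harvest will avoid cooling later samples. Because the evidence comes mostly from a heat-responsive reporter, a pilot should compare a native viral gene at both temperatures, and no improvement should be assumed for late genes. Heat also changes host transcription, so every harvest needs a time-matched mock held at 39°C.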